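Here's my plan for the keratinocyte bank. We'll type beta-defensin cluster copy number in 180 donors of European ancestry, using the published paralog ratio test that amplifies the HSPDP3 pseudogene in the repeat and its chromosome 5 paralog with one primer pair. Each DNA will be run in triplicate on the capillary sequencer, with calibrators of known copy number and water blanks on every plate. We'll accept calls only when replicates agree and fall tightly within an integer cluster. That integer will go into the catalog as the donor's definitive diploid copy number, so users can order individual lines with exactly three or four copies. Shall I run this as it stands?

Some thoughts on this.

A single primer pair largely equalizes amplification between test and reference, calibrators handle plate shifts, and blanks reveal reagent contamination. Triplicates and tight clustering should control random rounding errors, particularly at three or four copies, where adjacent ratios are reasonably well separated. I am comfortable with the precision.

But could a wrong answer pass all those checks? The assay measures a ratio, and turning it into a copy number assumes that every donor has exactly two amplifiable chromosome 5 copies and one amplifiable pseudogene per repeat. A deletion of the reference locus, or a variant under a primer, would violate that assumption identically in every replicate. The calibrators would not reveal it because it belongs to the donor's DNA.

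Would the integer filter catch it? Partial loss of amplification might give a suspicious intermediate value. Complete loss of one reference allele, however, doubles the ratio, so a donor with two copies lands neatly on four. Likewise, one repeat failing to amplify turns four into a convincing three. Both errors fall in exactly the categories people will order, and neither looks biologically unusual.

I do not know the frequency of such alleles at these sites, and European ancestry does not exclude them. I expect most calls to be right, but among 180 donors a few reproducible miscalls are a credible risk. That might be tolerable in a population survey. It matters much more when someone builds an experiment on two or three individual lines sold with definitive genotypes.

I would therefore run the typing as designed but change the rule for catalog entry. Each line should be confirmed by an assay using a different target in the repeat and a different reference locus, such as droplet digital PCR for DEFB4. Only concordant calls should be listed as definitive, with the others left unresolved.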